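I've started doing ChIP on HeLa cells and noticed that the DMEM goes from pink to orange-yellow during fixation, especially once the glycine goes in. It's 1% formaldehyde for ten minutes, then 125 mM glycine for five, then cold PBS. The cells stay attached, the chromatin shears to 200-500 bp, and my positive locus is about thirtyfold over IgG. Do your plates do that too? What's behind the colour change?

That colour change is normal in DMEM. You are seeing phenol red report a drop in pH, in two stages:

1. Formaldehyde reacts with amino groups in the medium and any serum, releasing protons.
2. Glycine supplies far more amino groups, so the same reaction releases enough acid to overwhelm the bicarbonate buffer and turn the dye yellow.

With attached cells, 200 to 500 bp fragments and thirtyfold enrichment, you have no reason to change anything. Keep the timing consistent and go straight to the cold PBS washes, because 125 mM glycine doesn't consume all of the roughly 330 mM formaldehyde.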